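Enhancer mutagenesis aims to identify the DNA sites that switch a gene on. A site can seem indispensable, however, simply because its occupant neutralises a repressor. Eliminate the repressor's sites in addition, and the silent enhancer works again.

Antibody depletion asks which immune cells protect an infected mouse. Removing one T-cell subset can reduce survival when removing both hardly does, for reasons still unknown. The common pattern is that function can recover as more is taken away.

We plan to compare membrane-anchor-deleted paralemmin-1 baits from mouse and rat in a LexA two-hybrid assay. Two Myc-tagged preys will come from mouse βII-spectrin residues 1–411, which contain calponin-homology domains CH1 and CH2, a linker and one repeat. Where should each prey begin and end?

Choosing ends also means choosing what stays attached, and a retained element can hold down an otherwise active remainder. Deleting only CH1 resembles the single mutation or depletion: it leaves a suppressor, here within CH2, so both baits could be mistaken for poor binders.

The location is a particular fact about β-spectrin. Deleting the first CH2 helix along with CH1 can convert a marginal signal into a strong one, probably by exposing the site. Make one prey 185–411, purposely beginning inside the domain, and the other 169–411, with the helix restored. Confirm their expression, then compare each bait against both across 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM.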